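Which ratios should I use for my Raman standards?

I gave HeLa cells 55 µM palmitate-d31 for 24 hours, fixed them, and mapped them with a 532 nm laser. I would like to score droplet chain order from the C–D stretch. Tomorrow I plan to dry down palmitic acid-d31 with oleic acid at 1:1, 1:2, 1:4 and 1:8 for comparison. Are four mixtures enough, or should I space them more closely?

Closer spacing is unlikely to help, because the ingredients need changing. After that treatment, droplets tend to be ordered, with a sharp, downshifted C–D peak that those fatty acid blends fail to match. Use DPPC-d62 with unlabeled DOPC, even though droplets are mostly neutral lipid. Prepare DOPC/DPPC-d62 ratios of 0–8 in half steps in chloroform, dry them on calcium fluoride, and fit your spectra against that series. Nearly the whole cell should fall within it, with your droplets resembling almost neat DPPC-d62. Flag any peaking below that endpoint as off the scale.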